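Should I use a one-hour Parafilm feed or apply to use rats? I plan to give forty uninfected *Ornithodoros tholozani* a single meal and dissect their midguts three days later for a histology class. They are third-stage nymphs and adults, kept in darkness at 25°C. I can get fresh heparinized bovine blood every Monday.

Best answer: With one feeder serving several life stages, check the smallest, because a barrier that large animals pierce easily may shut out little ones. In this species that happens to larvae, which are probably too small to attach to a membrane and are fed by overnight immersion in blood instead.

Your youngest ticks, though, are third-stage nymphs, and you won't be raising offspring. Both of your stages feed through membranes, so go with Parafilm.

Coat the side facing the ticks with lipids from acaricide-free dog hair, letting the solvent evaporate fully. Feed five ticks of one stage over 1.5 mL of blood at 37°C for an hour, and keep the engorged ones for dissection.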